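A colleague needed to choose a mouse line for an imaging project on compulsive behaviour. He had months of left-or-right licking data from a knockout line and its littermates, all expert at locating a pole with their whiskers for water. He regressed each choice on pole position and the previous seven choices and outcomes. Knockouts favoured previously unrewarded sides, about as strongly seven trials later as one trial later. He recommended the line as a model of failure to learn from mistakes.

The error weights barely decay, which suggests spells of disengaged, one-sided licking. Pooling these with attentive trials can disguise switching as repetition. Before choosing the line, he should check whether repetition grows over consecutive errors and base the comparison on a hidden Markov model with logistic stimulus and bias weights per state. He should refit trials with over 0.8 probability of being stimulus-driven, preserving the original lags. Because selection can manufacture switching, simulated mice with states but no history effects should undergo identical analysis. The knockouts may simply disengage more often.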